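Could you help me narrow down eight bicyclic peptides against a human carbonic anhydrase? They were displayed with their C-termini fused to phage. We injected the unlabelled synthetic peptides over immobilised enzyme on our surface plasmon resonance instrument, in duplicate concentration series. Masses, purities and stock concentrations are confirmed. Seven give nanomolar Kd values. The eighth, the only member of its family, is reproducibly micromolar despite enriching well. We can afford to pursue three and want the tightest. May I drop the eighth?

Yes. A weak result needs a second opinion when it comes from a peptide carrying a dye at just one position, since a dye can impair binding even at the end once fused to phage. You injected unlabelled peptides, so that cause is absent. Ordering versions labelled at each end would add nothing to this ranking. Finish the analysis in the ordinary way.

1. Subtract the reference surface and the buffer injections from each trace. Confirm that repeat injections agree, which shows that the enzyme stayed active through the run.

2. Fit a 1:1 binding model. Where injections reach a plateau, use Req = Rmax × C/(Kd + C), where Req is the plateau response, Rmax is the response at saturation and C is the peptide concentration. Where association and dissociation are well resolved, fit all concentrations together and calculate Kd = koff/kon.

3. Inspect the residuals, and check that Rmax is plausible for the peptide's mass and the amount of enzyme on the chip. Plateau fits need concentrations on both sides of Kd. If the eighth does not approach saturation, report its Kd as a lower bound, which is enough for this decision.

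4. Sort the peptides by Kd, treating differences within the duplicate scatter as ties. Break ties on practical grounds such as solubility or ease of synthesis.

5. Take the top three forward and drop the eighth. Its enrichment is no contradiction, because several copies on one phage can hold on together even when each binds weakly. Being alone in its family does not rescue a peptide whose own affinity has been measured and found poor.

If you later attach a dye or other cargo to a finalist, measure that new molecule's affinity then. Today's choice can be made from the data you have.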